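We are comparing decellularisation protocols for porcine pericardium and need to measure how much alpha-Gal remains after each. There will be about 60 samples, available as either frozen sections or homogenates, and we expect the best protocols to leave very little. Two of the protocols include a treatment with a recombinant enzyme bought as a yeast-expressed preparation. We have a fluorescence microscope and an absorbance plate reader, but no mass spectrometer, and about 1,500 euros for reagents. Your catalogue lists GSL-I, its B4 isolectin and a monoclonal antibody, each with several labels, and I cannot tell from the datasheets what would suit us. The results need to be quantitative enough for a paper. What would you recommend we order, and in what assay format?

Order the unlabelled monoclonal and run an inhibition ELISA on the homogenates. Check that it is an anti-alpha-Gal clone such as M86, the usual choice for this assay. GSL-I also binds alpha-GalNAc, and even B4 is less specific for the epitope than the antibody.

You will also need alpha-Gal-BSA for coating and standards, an HRP secondary (anti-mouse IgM for M86) and TMB. These should fit your budget, but confirm prices first.

- Coat plates at about 2 to 10 µg/mL and block with BSA, avoiding milk and animal serum. Titrate the antibody to about half-maximal signal.
- Incubate it overnight at 4 °C with serial homogenate dilutions, starting around 50 mg/mL wet weight.
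- Spin down the tissue and measure the unbound antibody in duplicate.
- Report alpha-Gal equivalents per mg dry weight and as a percentage of native pericardium, stating your quantification limit.

Include exhaustively alpha-galactosidase-treated tissue, or ideally knockout tissue, as the negative. Wash samples thoroughly and check spike recovery for each protocol, because residual detergent can mimic inhibition.

The usual yeast hosts do not make this epitope. However, if your enzyme is an alpha-galactosidase, carryover could digest the plate coating and falsely raise the result, so heat-inactivate all homogenates alike.

If money remains, add fluorescent B4 for sections, with a galactose competition control. It shows where residual epitope sits, although collagen autofluorescence makes red labels preferable. GSL-I can bind some yeast-made glycoproteins that lack galactose, so leftover enzyme might mimic residual alpha-Gal, even with that control. This varies and may not apply to B4, so test it on a spot of the enzyme alone.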